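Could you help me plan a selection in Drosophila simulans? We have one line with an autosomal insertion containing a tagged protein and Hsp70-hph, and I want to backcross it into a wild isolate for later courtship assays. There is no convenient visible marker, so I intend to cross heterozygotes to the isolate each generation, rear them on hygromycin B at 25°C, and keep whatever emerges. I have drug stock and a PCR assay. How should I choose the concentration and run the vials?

Calibrate heat induction together with concentration. In D. melanogaster, basal Hsp70 expression can support G418, puromycin and blasticidin selection yet fail for hph. Without induction, a dose that removes non-carriers may kill your heterozygotes too, while a gentler one lets escapers into the backcross.

1. Dry 8 mL of food per vial overnight. Poke about 20 holes three-quarters deep, add 160 µL of aqueous drug at 50 times the final concentration, and allow 48 hours for soaking.
2. Prepare a dose series, including vehicle alone, for both the backcross and the wild isolate. Allow four heated and four unheated vials for each at every dose.
3. On day 0, add three mating pairs per vial and keep them at 25°C.
4. After 24 hours, put the heated set in a 37°C water bath for 30 minutes, then return it to 25°C. Submerge the vials only three-quarters, which warms eggs and larvae while helping the parents survive.
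5. Repeat on days 3, 5 and 7, then remove the parents from all vials.
6. Collect and count adults through day 21. Divide each drug yield by the vehicle yield from the same cross and heat treatment.
7. Choose the lowest dose that kills all non-carriers without appreciably reducing carrier survival. The backcross should give about 50% relative survival, with every survivor PCR-positive. Much less suggests inadequate induction or excess drug.
8. Size each generation by dividing the females you need by (heated vehicle yield × ¼ × fraction of carriers surviving). Add spares for missed virgins and infertile crosses.

The hygromycin evidence comes from one cassette at one site, and this schedule is not a proven optimum. Your unheated vials will show whether your insertion needs induction, and the heated vehicle vials will show whether your simulans tolerate it. Behavioural effects are not established, so rear the courtship generation without drug or heat shock.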